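Why do clean starting materials give products that nobody drew? Today I read that cleaving ethyl phosphonate esters with bromotrimethylsilane liberates ethyl bromide. An amine unmasked in the same pot can capture it, so a group that seemed to have gone turns up on another atom.

I also read about coupling amino esters through a sulfamide by long heating with base. Single stereoisomers go in and a mixture can come out, probably because the base briefly deprotonates their stereocentres. Both procedures reach a part of the molecule that was supposed to be a bystander.

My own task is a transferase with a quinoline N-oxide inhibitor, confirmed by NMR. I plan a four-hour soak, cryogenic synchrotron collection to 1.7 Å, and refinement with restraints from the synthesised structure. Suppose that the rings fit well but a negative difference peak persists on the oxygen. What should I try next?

I am also treating a reactive group as a bystander under harsh conditions, where pieces can be rearranged as well as removed. My beam takes the place of their reagents. If I simply deleted the oxygen, I might report a plain quinoline while that atom, like the ethyl group, sat somewhere else.

It can in fact migrate to a ring carbon, probably during irradiation, though there is little evidence on how readily. Rechecking the stock would not reveal that. I will remove the site's waters, calculate a simulated-annealing omit map and verify the ring's orientation. A positive difference peak 1.2–1.4 Å from a neighbouring carbon would suggest migration, whereas the negative peak alone would suggest loss. If I find both, I will refine the N-oxide and the 2-quinolone identically under separate restraints, comparing local peaks and oxygen B-factors. Then I will deposit the supported species with its own chemical definition, recording which compound went into the soak.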